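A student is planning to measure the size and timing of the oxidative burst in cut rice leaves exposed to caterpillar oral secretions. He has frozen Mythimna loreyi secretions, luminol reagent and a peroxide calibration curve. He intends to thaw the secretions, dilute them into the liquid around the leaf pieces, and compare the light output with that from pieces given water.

**1. Why might his plan miss a real burst, even with heated or more dilute secretions?**

Crude secretions inhibit luminol's light emission at dilutions as great as 1:500, sometimes leaving no detectable rise. Small molecules seem responsible, so heat inactivation offers little hope. Extra dilution reduces the trigger together with the interference.

**2. What should he do instead?**

He should dialyze the centrifuged, unheated secretions at a 3.5 kDa cut-off, with overnight changes of cold water as a starting schedule. He then treats rested leaves with the retained material at 1:100, adjusted for swelling. Treated and control leaves are measured beforehand and around hours one, three and five. He converts counts to H2O2 and subtracts each baseline.

**3. How far can he trust the outcome?**

Detection is sound if, in tubes without leaves, adding 2 µM H2O2 raises the signal about equally in his preparation and in water. A large shortfall calls for more dialysis. Any burst describes the retained large molecules, because small elicitors may be lost.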